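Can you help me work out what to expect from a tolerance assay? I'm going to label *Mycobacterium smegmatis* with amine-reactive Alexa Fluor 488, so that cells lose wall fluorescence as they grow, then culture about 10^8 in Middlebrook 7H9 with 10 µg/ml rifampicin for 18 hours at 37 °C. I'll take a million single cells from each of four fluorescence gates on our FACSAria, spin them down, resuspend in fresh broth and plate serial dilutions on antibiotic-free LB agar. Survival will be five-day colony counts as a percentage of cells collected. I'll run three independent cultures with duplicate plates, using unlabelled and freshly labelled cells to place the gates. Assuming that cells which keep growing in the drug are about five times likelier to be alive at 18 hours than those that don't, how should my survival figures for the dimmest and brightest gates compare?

Your dimmest gate should give roughly five times the percentage survival of your brightest. If the brightest gave 2%, for example, you would expect about 10% from the dimmest, with the middle gates probably falling in between.

The dye is covalently attached to the existing cell envelope, so cells that keep elongating and dividing in rifampicin dilute it, while those that stop growing or die early stay bright. Your extreme gates therefore select growers and non-growers, and colonies per cell collected report how likely each is to be alive.

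Could the sorter kill enough cells to distort that? Mycobacteria are small and tough-walled, and generally tolerate sorting well. Every fraction also passes through the same nozzle at the same pressure, then gets the same spin and plating. A shared loss cancels in the comparison: losing a fifth of each would turn 10% and 2% into 8% and 1.6%, still fivefold. Erasing the difference would require sorting to kill about 80% of the viable dim cells while sparing the bright ones, which is implausible.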